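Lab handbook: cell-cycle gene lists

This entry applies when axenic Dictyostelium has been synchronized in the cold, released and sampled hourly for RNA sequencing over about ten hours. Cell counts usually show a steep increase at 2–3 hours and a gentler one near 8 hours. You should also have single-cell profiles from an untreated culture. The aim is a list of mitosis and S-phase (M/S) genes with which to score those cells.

A list made quickly from the steep first wave can call growing G2 cells M/S. Build yours as follows.

1. Omit hours 0–2 from the contrast, because few normal M/S markers rise then, even though some mitotic genes do.
2. Take hours 5–7 as M/S and hour 3 as the G2 reference. This choice matters most. M/S transcripts crest before the second division and drop by hour 8, whereas growth transcripts crest at hour 3.
3. Convert each well-detected gene to percentages of its summed normalized expression. To remove flat profiles, require a maximum more than 1.5 median absolute deviations above the median, then group genes by peak hour.
4. Test these groups against single-cell cluster markers by hypergeometric test, with genes measured in both datasets as background. Adjust the windows accordingly, since the suggested hours rest on little data.
5. Retain genes that peak in the M/S window and significantly exceed the reference.
6. Inspect the list. A preponderance of ribosomal genes suggests that you have captured growth.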